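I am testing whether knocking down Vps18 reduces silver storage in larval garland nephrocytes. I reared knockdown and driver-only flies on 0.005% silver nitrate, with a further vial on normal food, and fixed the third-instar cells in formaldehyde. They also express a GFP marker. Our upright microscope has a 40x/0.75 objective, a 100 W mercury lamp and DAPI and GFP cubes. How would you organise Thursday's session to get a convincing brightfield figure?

The natural first move is to photograph the slides as they are, perhaps keeping UV away because silver is photosensitive. However, unexposed inclusions can be pale yellow, making healthy cells resemble defective ones. A short UV exposure browns them permanently, probably by forming metallic silver. Give that exposure on purpose, and equally to every sample.

1. Warm up the mercury lamp.
2. Photograph a spare silver-fed control before UV and after cumulative exposures of 5, 10, 20 and 40 seconds through the DAPI cube. Choose the shortest time beyond which darkening stops. About 10 seconds has worked with a lamp like yours, but is not a proven optimum.
3. Fix your brightfield camera settings on a control that has already been browned.
4. Find and focus each experimental cluster in brightfield. Searching through the DAPI cube would deliver uncontrolled doses.
5. Record GFP now, with equal exposures, because UV can bleach it.
6. With the 40x in place, select the DAPI cube and open the shutter for your chosen time, using a timer.
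7. Close the shutter and return to brightfield. Capture several focal planes and focus-stack them, since the granules lie at different depths.
8. Repeat for every cluster, including apparently empty ones and those from normal food. Keep the objective, lamp attenuation and fluorescence field diaphragm constant, and avoid overlapping exposures.

Silver-fed controls should show distinct brown granules, and cells raised without silver should show none. If the knockdown still has few, either uptake or delivery to lysosomes could be impaired. A short fluorescent dextran pulse on fresh, live cells helps separate these possibilities.

Present the comparison as qualitative. The gain in contrast has not been measured, and darkness has not been shown to be proportional to silver content.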